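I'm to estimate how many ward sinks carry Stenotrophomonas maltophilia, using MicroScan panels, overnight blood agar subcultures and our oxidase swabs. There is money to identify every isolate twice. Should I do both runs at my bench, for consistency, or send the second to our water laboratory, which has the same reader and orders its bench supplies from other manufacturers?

Stressed drain organisms might react sluggishly, but fresh subculture should cover that. What bothers me is that both runs at my bench would share their supplies. Whatever is peculiar to one source repeats faithfully and passes for biology. Protease traces in a clotting factor stock disturb binding measurements on some viral vectors and spare others, possibly by cutting their coats, so even reproducible differences can be false.

My shared stock is the swabs. For reasons unknown, S. maltophilia can read positive with one oxidase product and negative with another, and a positive entry alone can make MicroScan name another non-fermenter. I could undercount the same sinks twice.

I'll use the water laboratory. First we'll test both products on the standard controls and ten confirmed S. maltophilia, preferring whichever reads these negative yet detects the positive control. We'll cross-check survey positives, keep those confirmed, and recalculate overturned ones with the wells unchanged.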